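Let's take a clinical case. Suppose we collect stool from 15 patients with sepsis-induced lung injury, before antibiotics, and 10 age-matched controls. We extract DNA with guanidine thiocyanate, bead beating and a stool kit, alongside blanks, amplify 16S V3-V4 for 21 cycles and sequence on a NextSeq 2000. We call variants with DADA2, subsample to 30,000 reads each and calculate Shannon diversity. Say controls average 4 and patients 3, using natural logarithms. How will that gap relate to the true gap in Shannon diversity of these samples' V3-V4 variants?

The readout responds to the proportions of amplified V3-V4 sequences, and Shannon diversity depends mainly on common and moderately abundant variants. Shallow sequencing could hide rare ones, but at 30,000 reads a variant at 0.1% yields about 30 reads, and one at 0.01% about three. Losses, including singletons discarded by DADA2, therefore fall mostly in the far tail. Even missing 1% of the community spread over a thousand variants would cost only roughly 0.1 unit. That cannot explain a gap of one, and a longer tail in controls would make the observed gap slightly conservative.

Contaminants and sequence errors could add false diversity. However, stool collected before antibiotics usually contains abundant bacterial DNA, the blanks would expose reagent contamination, and 21 cycles with denoising and routine chimera removal should leave few artefactual reads.

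Unequal lysis or amplification could alter evenness differently in the two groups. Bead beating with guanidine and broad-range primers limits this, leaving a plausible effect of roughly a few tenths at most. If the true diversities were equal, identical processing should give similar averages. Producing 4 versus 3 would require a group-specific distortion of about 2.7-fold in effective variant number, from about 55 to 20.

The measured gap should therefore be close to the true gap of these samples, about one natural-log unit. Both absolute values may be slightly low, but the patients' samples really are substantially less diverse.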